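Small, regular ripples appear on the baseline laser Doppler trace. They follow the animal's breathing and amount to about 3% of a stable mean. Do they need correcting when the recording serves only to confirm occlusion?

No, they don't need correcting. Breathing normally causes small ripples through movement and blood pressure changes, and 3% is negligible beside the 70 to 80% drop that confirms occlusion. Average 30 to 60 seconds of baseline, compare it with a similar window after occlusion, and keep the settings the same across animals.

Only intervene if the ripples grow or the mean starts jumping, in which case check that the probe is secure and the animal isn't gasping from overly deep anaesthesia.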